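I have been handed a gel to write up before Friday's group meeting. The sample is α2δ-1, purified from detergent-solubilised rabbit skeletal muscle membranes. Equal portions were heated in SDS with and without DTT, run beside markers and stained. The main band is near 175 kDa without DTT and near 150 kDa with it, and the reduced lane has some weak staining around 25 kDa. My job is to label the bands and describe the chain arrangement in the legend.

My first reading is that DTT has separated two disulphide-linked chains. A single chain usually opens up and runs more slowly when reduced, whereas this band runs faster.

Is there any reason to distrust that here? I know it fails for soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells. That material can drop by about 20 kDa on reduction while most of it is still one chain. If I had such a construct, I would blot for its C-terminus and compare reduced and unreduced intact masses before calling it cleaved.

But this sample came from muscle membranes. It is the native, membrane-anchored subunit, which is normally processed into α2 and δ. Nobody truncated it or made cultured cells secrete it. The gel only has to agree with an established chain arrangement, so I can label it in the ordinary way without extra experiments.

First, I will confirm the lane order against the loading record. Next, I will plot the logarithm of marker mass against migration distance and read off the sample bands. I will call these apparent sizes, since glycoproteins do not migrate exactly as the markers do.

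Then I will label the unreduced band α2δ-1 and the large reduced band α2. The staining near 25 kDa is where I expect δ. Its weakness does not trouble me, because a small chain carries much less protein than an equal number of large ones. I will not give a percentage for cleavage, which nobody needs for this figure.

The legend will read: "Native α2δ-1 from rabbit skeletal muscle migrates at about 175 kDa without reduction. DTT yields α2 at about 150 kDa and material near 25 kDa consistent with δ, as expected for the processed, disulphide-linked subunit."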